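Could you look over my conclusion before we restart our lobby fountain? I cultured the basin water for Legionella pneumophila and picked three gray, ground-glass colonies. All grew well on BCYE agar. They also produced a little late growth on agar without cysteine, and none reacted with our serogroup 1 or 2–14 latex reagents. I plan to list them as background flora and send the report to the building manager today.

The usual rule discards isolates that grow without cysteine or fail latex, but some environmental L. pneumophila do both, so the tests can be wrong together. Their weak growth can persist on subculture, so replating will not decide it. Given the typical colonies, write "presumptive L. pneumophila, identification pending." Request mip qPCR or duplicate MALDI-MS, and confirm if mip is detected or at least one L. pneumophila score exceeds 2.00. This pattern is known from limited groundwater evidence and does not prove identity, so your fountain isolates remain presumptive until tested.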